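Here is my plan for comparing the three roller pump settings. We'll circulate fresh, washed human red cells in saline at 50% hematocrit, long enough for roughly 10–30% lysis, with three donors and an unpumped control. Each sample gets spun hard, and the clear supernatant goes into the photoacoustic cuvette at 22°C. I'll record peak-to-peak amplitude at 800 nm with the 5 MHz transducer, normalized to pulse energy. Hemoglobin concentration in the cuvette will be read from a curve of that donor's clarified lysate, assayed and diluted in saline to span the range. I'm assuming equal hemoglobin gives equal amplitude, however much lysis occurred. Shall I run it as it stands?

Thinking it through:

The assumption holds if equal hemoglobin gives both equal optical absorption and equal conversion of heat into pressure. I will start with the conversion, because the Grüneisen parameter depends on solutes as well as temperature. At 50% hematocrit, 10 to 30% lysis should give roughly 30 to 75 g/L of free hemoglobin, enough for the protein and accompanying cell contents to alter the thermal expansion of the liquid. Amplitude need not be strictly proportional to concentration.

Does the calibration miss that effect? The supernatant is saline mixed with the contents of broken cells, and the standards are saline mixed with the same donor's cell contents. At matched hemoglobin, they should have nearly the same composition, so the curve already includes any such nonlinearity. Surviving cells could leak some extra potassium, but exchanging a little sodium for potassium should barely affect the signal. Washing has removed plasma as a source of variation.

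On the optical side, 800 nm is close to the isosbestic point of oxygenated and deoxygenated hemoglobin, so differences in aeration matter little. Methemoglobin would absorb differently, but I expect little in fresh cells during an ordinary pump run. Hard centrifugation removes intact cells and most scattering debris, and any remaining vesicles should contribute little at these hemoglobin concentrations.

Pump heating could matter if samples were read warm, but the measurement is at 22°C. Pulse energy is normalized, and the transducer bandwidth and cuvette geometry affect standards and samples alike. The unpumped control accounts for background lysis.

I see no convincing route by which the extent of lysis would appreciably change the amplitude at a given hemoglobin concentration. Yes, I would run it as it stands, with good confidence in the donor-matched calibration.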